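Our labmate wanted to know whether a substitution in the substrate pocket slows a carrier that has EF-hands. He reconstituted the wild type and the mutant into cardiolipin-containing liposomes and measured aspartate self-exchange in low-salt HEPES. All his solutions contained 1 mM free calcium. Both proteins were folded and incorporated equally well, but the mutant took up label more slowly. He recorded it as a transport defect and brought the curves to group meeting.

We agreed with him. Anionic liposomes can lose transport activity when calcium is chelated from a low-salt buffer and nothing replaces it, which makes adding it back resemble regulation. He never removed calcium, however. Both sets of vesicles had the same millimolar supply of divalent cations, so that effect cannot explain their difference, and he has no need to repeat the work with magnesium. He should compare initial rates per mole of incorporated carrier across independent reconstitutions and report that the substitution slows exchange under these conditions.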